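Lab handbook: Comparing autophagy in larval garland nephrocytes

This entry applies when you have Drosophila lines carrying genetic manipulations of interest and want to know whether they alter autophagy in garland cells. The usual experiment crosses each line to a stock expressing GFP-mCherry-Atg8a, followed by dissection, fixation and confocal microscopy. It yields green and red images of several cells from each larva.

Score total cellular green signal as a mean intensity, and interpret its loss as increased autophagy. Nephrocytes probably turn the reporter over too quickly to show the large puncta seen in fat body, so thresholded counts can reverse the true ranking.

1. Match the driver, rearing temperature and number of UAS transgenes. Intensity reflects removal only when production is equal.
2. Include a neutral control, Tor RNAi for induction and Atg5 RNAi for inhibition. These define the direction of the response. Tsc1 RNAi adds an indirect block.
3. Start with five to ten larvae per genotype. Adjust this using your controls, because effect sizes may differ in your hands.
4. Choose one set of imaging conditions that keeps the faintest cells above background and the brightest unsaturated. Clipping at either end hides differences.
5. Draw around each whole cell in a consistent plane and subtract background from its mean GFP. Do not segment puncta, since thresholds discard the dim signal you need.
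6. Leave out red-only area and red/green ratios. The mCherry pattern is irregular, possibly because the cleaved tag survives and aggregates.
7. Average within each larva by a fixed rule, such as its three brightest representative cells. Cells from one animal are not independent replicates.
8. Calculate relative GFP = animal mean / mean of control animals, and test each genotype against the control. A value under one suggests more autophagy, and a value over one suggests less.
9. Verify that Tor RNAi lowers GFP while Atg5 and Tsc1 RNAi raise it. The evidence is limited, especially for Atg5, and findings elsewhere are mixed.
10. Confirm key hits by electron microscopy, because synthesis and cell size also affect brightness. Nile Red helps exclude lipid droplets, and enlarged Rab7 vesicles offer nonspecific support. Also test whether Atg5 co-knockdown restores the signal and plain GFP holds steady.

Report the result as a relative index, since it is not calibrated to degradation rate.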